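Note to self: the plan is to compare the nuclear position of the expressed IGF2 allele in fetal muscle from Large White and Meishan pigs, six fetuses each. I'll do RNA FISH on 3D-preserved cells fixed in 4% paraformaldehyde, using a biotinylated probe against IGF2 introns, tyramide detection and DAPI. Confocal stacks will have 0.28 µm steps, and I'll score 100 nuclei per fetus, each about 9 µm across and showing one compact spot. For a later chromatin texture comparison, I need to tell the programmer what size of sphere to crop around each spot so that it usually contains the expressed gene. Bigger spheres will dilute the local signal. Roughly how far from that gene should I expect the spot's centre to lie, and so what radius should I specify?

Introns are mostly removed and degraded near where they are made, so the probe should mark the transcription site. Released RNA could pull the signal away, but one compact spot argues against a long trail. IGF2 spans only tens of kilobases, so I'd assume the nascent RNA is centred within about 0.1 to 0.3 µm of it.

Biotin detection also finds endogenous biotin, which is plentiful in muscle mitochondria, and tyramide responds to endogenous peroxidase. Those should mainly give cytoplasmic or multiple signals, however, whereas a single nuclear spot fits an imprinted gene. Paraformaldehyde can shrink nuclei slightly, but it also crosslinks RNA in place and should move it together with its gene.

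Tyramide does more than brighten the probe. Its radicals diffuse and attach to nearby proteins, so what you image is a deposit that can extend several hundred nanometres beyond the RNA. Even spreading enlarges the spot without moving its centre, so I wouldn't add the whole deposit radius as an offset. Uneven protein density and reagent access could make it lopsided, though, and for that I'd allow an assumed 0.2 to 0.3 µm.

The 0.28 µm steps do not limit localisation to whole slices, since a bright centroid can be interpolated. Colour misregistration against DAPI matters more, typically 0.1 to 0.3 µm axially. These errors point in different directions, so together they suggest roughly 0.3 to 0.5 µm, with some nuclei considerably further out.

A 0.5 µm radius therefore risks missing a substantial minority of genes, and it is barely deeper than typical confocal axial resolution, leaving little texture to measure. A 1 µm radius has eight times the volume, but spans about seven slices and still occupies only about 1% of a 9 µm nucleus.

Expect the centre to lie about 0.4 µm from the gene, and specify a 1 µm radius in physical units, after registering the channels with multicolour beads. The offset is an estimate good to perhaps twofold, but I'm fairly confident that this sphere will usually contain the gene.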